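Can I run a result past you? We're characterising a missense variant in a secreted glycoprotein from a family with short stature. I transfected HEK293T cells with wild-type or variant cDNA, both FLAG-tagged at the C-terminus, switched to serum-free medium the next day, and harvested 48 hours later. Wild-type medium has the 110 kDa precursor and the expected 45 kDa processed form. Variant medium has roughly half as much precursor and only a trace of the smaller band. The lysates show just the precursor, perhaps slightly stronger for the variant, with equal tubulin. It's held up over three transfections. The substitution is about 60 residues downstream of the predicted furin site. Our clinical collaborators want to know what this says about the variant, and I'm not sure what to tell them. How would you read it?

The variant appears to reduce secretion, and may also impair processing. My best bet is partial misfolding, with some protein retained in the ER, which fits the lower amount in medium despite preserved levels in lysate.

The disproportionate loss of the 45 kDa band needs a further explanation. Altered folding could hinder furin cleavage even from 60 residues away, or the fragment, which should carry both the substitution and your tag, could be made and then degraded. It could also aggregate or stick to matrix and escape your harvest, so the faint band alone doesn't measure cleavage.

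I'd first quantify the processed to precursor ratio against a dilution series of wild-type medium, since faint bands can drop out misleadingly. Matrix retention is inconsistent and may not apply here, so check by blotting hot SDS extracts of the lysate pellet and emptied well. Probe for the N-terminal fragment too, if you have an antibody. Then co-express furin, with a cleavage-site mutant as a control. Persistent variant precursor suggests poor cleavage, whereas its disappearance without a matching gain in fragment in any fraction suggests an unstable product. A cycloheximide chase of lysate and medium would test for slower export.

You could tell the clinicians: "In transfected cells, the variant reproducibly reduces protein in the medium, particularly the processed form. This is consistent with partial loss of function, but does not by itself establish pathogenicity." To count towards classification, the assay should include known benign and pathogenic variants where available. If affected relatives are heterozygous, co-express the variant with differently tagged wild type to look for a dominant negative effect.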